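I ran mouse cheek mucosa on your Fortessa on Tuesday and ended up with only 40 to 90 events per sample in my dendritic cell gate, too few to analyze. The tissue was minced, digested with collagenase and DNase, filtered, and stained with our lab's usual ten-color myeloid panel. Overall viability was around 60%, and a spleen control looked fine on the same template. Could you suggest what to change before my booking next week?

The tissue prep is the likeliest problem. Cheek yields few dendritic cells, 60% viability suggests further losses, and your good spleen result argues against an instrument fault.

Pool both cheeks from two or three mice per sample, trim away muscle and fat, and keep the tissue cold. Try 1 to 2 mg/mL collagenase D with 0.1 mg/mL DNase I for 30 to 45 minutes at 37°C with shaking. Stop with cold buffer containing serum and EDTA, rinse the strainer well, and skip any gradient.

Next, make sure you record the whole sample, since a stopping count inherited from spleen can be used up on debris. Refilter, resuspend in about 250 µL, and run nearly all of it at low or medium speed, aiming for several hundred dendritic cells.

Finally, spleen gates may not fit mucosa. Backgate Tuesday's live CD45+ CD11c+ MHCII+ cells to see whether your scatter gates or any CD64 exclusion cut them off. Langerin+ dendritic cells are CD64-high in tongue and might be in cheek, so check with Langerin or EpCAM before discarding CD64+ cells. Few CD45+ events overall points to recovery or acquisition, while plenty with weak CD11c suggests gating or enzyme damage. Digesting half a spleen alongside an untreated half will reveal marker loss.

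Try one practice prep before your booking. If numbers remain low, test adding 1 mg/mL trypsin to free cells held in the epithelium, pool more mice, or count the cells in stained sections or epithelial sheets.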